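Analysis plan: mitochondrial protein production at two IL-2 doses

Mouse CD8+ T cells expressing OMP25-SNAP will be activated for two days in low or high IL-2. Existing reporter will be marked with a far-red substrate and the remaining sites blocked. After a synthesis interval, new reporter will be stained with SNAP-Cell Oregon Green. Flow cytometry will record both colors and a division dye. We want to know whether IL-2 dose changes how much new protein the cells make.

The primary endpoint will be green fluorescence measured directly after washing. We will omit the customary 30-minute warm washout because mitophagy continues during it, making cells with fast turnover look like poor producers. Matched timing cannot cancel a loss that differs between subsets.

After labeling (5 µM, 30 minutes, 37°C), cells will receive three cold washes with five-minute spins at 4°C and be acquired immediately from ice. Within each division and old-label gate, S(t) will be median green fluorescence minus that of time-matched tag-negative cells. Doses will be compared on S(0), our best estimate of synthesis, although it includes earlier turnover.

Tagged cells must clearly exceed tag-negative and freshly blocked controls. Otherwise, we will add washes or reduce the dye. The cold handling and background correction are reasoned precautions that have not been optimized.

The secondary endpoint will be retention, S(t)/S(0), in aliquots given 20 nM bafilomycin A or vehicle straight after labeling and read after 30, 60 and 120 minutes at 37°C. Dim cells that emerge only then, and are fewer with bafilomycin, will be attributed to clearance.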